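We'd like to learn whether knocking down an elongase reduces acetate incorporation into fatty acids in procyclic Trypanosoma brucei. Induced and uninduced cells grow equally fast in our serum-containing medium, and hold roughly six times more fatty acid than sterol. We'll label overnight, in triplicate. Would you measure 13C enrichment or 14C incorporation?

Sick knockdown cells would be the usual concern, but yours grow normally.

I'd look instead at how little of the measured material can respond, since an unchanging majority masks a local change. In vessel lining cells, for instance, blocking the signalling protein Rho at one membrane can leave whole-cell activity looking untouched.

Your knockdown affects new chains, while enrichment also counts everything inherited or scavenged. Both cultures could read as background, and you would wrongly dismiss the enzyme.

Use 14C. Normally, fatty acids receive about as much acetate as sterols, yet overnight 13C shows only in endogenous sterols, probably because the big fatty acid pool dilutes it. Give 10^8 cells 10 µCi of [1-14C]acetate in 5 ml containing 4 mM acetate for 16 hours. Then extract, transesterify, isolate the methyl esters by thin-layer chromatography and compare their radioactivity per cell.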